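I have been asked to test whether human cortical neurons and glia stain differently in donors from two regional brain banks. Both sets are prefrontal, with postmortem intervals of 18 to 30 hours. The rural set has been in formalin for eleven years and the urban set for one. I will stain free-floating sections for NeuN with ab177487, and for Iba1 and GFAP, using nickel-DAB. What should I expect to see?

Most people would ask about decay before fixation, but the postmortem intervals cover the same modest range in both sets. What catches my attention is that I will infer amounts from binding, after one group has undergone far more chemical treatment. Binding needs an exposed site, so the group with more sites covered will seem to have less. Serum is rich in the protein C1r, yet some antibodies barely detect it until its complex is taken apart, probably because the complex shields it.

My shield would be formalin cross-links, though that is unproven, and my shielded group the rural one. Its cortex may appear nearly empty of neurons. Iba1 and Nissl staining can also decline with fixation, while GFAP can increase, which shielding alone does not explain. Together these could pass for neuronal loss and scarring caused by rural life.

For NeuN, the individual antibody matters more than its type. Rabbit ab177487 is strong at one year but can fail from five, while mouse ab104224 can still work at twenty. Published experience is inconsistent, particularly for GFAP, so I will check all the stains on a few blocks from each bank. I will include ab104224 at 1:5,000 for eighteen hours, after twenty minutes of hot citrate retrieval. Because bank and fixation time coincide completely, a covariate cannot separate them, so I will request blocks with matching durations before making the comparison.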